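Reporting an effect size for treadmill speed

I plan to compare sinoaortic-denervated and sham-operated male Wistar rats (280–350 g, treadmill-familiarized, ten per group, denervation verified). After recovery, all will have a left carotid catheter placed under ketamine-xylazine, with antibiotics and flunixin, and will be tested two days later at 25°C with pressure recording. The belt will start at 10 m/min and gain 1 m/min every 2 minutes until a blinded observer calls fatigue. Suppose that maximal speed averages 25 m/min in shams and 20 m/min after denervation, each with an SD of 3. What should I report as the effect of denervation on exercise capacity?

The difference is 5 m/min, and I want to know whether any of the handling could produce it independently of denervation.

The catheter occupies one carotid and leaves a two-day-old wound, which could slow any rat. Both groups receive it, though, so a shared penalty largely drops out of the difference. Denervated rats have unstable pressure and might tolerate the lost artery less well, but rats generally compensate through the opposite carotid and vertebral arteries. An extra penalty would need to reach a couple of metres per minute to change the interpretation, which seems unlikely in animals that have recovered normally.

Next I consider the drugs. Ketamine and xylazine disturb cardiovascular control, but their effects should be essentially gone after 48 hours. Flunixin inhibits prostaglandin synthesis and antibiotics can upset the gut, yet neither gives me a good reason to expect a large, selective running deficit.

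The remaining risk is in naming the outcome. Because the ramp starts at 10 m/min, these speeds correspond to roughly 30 versus 20 minutes of running, and 510 versus 290 metres. The same result is therefore about a third less time or over 40% less distance, so any percentage must name its measure.

I would report that denervation reduced maximal running speed by 5 m/min, from 25 to 20, with a 95% confidence interval of about 2.2 to 7.8 m/min. That is a 20% reduction in maximal speed and a Cohen's d of about 1.7 (Hedges' g about 1.6), measured on this ramp two days after catheterization.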